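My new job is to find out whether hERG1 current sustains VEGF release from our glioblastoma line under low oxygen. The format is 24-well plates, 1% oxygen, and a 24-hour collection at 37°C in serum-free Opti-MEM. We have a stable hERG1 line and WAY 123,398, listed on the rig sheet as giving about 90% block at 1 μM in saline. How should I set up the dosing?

The rig sheet answers a question about one environment, and I'm asking about another. A reagent's strength doesn't necessarily survive that move. It could be sequestered or chemically altered, leaving a nominally treated sample barely treated.

With this drug, warm Opti-MEM takes away much of the block within minutes, serum-free though it is, and the explanation is still open. Copying 1 μM could have me reporting that hypoxic VEGF release is independent of a current I never shut down. Nor is there an established multiplier to correct for it.

I'll let recordings of incubated medium set the dose. I'll make 1, 5, 20 and 40 μM three ways: fresh in saline, incubated for 15 minutes in Opti-MEM, and left in Opti-MEM on hypoxic cells for 24 hours. Using the stable line, I'll measure tails at −120 mV after 10 seconds at 0 mV, with drug-free medium as the control. My top assay dose must still block strongly after the full incubation, and should leave secretion alone in cells with EAG channels but no hERG1. I'll trust an unchanged VEGF reading only once I have that block on record.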